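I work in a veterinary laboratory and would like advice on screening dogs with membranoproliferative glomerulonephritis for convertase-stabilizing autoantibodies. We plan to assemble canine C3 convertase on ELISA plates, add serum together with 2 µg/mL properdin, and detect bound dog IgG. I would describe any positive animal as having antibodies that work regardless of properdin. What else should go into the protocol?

Add a functional comparison. Most human sera that stabilize convertase only under properdin blockade still pass that ELISA, with binding merely reduced, and whole-serum assays miss them. My own suspicion is that those antibodies compete for properdin's site.

Dogs may behave differently, so check. Take several ELISA-positive sera and measure stabilization hemolytically with and without an inhibitor verified to block canine properdin, using healthy dogs for each cutoff. Activity in both conditions shows independence. If any works only under blockade, type every dog by function and keep ELISA properdin titrations as support.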